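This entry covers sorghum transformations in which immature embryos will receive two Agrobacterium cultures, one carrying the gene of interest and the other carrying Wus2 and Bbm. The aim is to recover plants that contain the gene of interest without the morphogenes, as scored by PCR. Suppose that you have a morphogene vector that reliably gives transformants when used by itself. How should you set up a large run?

1. Start with pGL190, in which PLTP drives Wus2 and Bbm, because it works as a helper. Vectors that succeed alone can fail in this role, as limited evidence shows for an Axig1:Wus2 vector in RTx430.
2. To use your own, first split one embryo batch between it and pGL190, so that embryo quality is shared. Use the same trait vector, with each culture alone as a control.
3. Count independent, morphogene-free trait events, because early fluorescence shows only delivery.
4. Keep yours if it matches pGL190. If only pGL190 works, switch before scaling up.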